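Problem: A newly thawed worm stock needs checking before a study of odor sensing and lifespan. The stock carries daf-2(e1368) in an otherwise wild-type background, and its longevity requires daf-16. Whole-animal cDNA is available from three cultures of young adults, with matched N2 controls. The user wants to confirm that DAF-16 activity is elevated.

Solution: Measure sod-3 and mtl-1 by qRT-PCR as usual. Normalize to several reference genes, calculate log2 fold change against N2 as −ΔΔCt, and read a reproducible rise as support for activation. A panel built around repressed targets becomes necessary in cilia mutants such as daf-10, which can depend on DAF-16 without inducing these two genes. This stock is a daf-2 mutant, so the standard reporters apply. If neither rises, verify the genotype, staging and primer performance.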